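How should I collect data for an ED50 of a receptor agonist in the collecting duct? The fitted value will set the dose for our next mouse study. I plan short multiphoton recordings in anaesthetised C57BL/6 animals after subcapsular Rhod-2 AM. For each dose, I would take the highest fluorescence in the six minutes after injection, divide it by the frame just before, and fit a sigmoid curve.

Some dye-loaded collecting duct cells in living mice spike to around three times resting fluorescence with no agonist present. Your maximum would capture those spikes and could make ineffective doses look active. A reference frame that lands on a spike would shrink a real response. Either error can distort the ED50.

You also need another way to load the cells, as dye under the capsule leaves them virtually unstained, sulfinpyrazone or not. Infuse 10 µM Rhod-2 AM by tubular or interstitial micropuncture for 15–20 minutes at 5–10 nl/min, then select bright duct cells.

Give every recording a six-minute baseline to match its six-minute response period, and include a vehicle group. Measure over nuclei, subtract background and take F₀ from the quiet stretches between spikes. For each mouse, calculate the change in spike amplitude and rate, then subtract the mean vehicle change. Avoid fitting the proportion of responders, because patchy loading makes it unreliable.

Fit your curve to the vehicle-corrected values for individual mice, and choose the next study's dose from that fit.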